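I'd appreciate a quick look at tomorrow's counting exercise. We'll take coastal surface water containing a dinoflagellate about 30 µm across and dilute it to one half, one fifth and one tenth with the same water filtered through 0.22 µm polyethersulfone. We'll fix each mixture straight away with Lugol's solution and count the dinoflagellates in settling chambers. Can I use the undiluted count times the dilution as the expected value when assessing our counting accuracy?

Yes, you can. Filtered seawater upsets that calculation when the count includes heterotrophic prokaryotes, because about a tenth of them pass this type of filter and add to the diluted sample. You are counting only 30 µm dinoflagellates, fixed at once. The filter retains those, and prokaryotes in the diluent never enter your tally.

Mix the stock gently, make the dilutions, and fix and settle them as planned. Multiply the undiluted concentration by 0.5, 0.2 and 0.1, and compare your chamber results with those values.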